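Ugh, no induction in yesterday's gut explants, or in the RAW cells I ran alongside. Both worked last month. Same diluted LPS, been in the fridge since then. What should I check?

My bet is the diluted LPS, since both systems failed together. At low concentrations it sticks to tube walls and aggregates, so a month in the fridge can cost much of its activity. In order, I'd check:

1. The working dilution has faded. Thaw a concentrated aliquot or open a new vial, vortex thoroughly and dilute just before use.
2. The shared readout failed. Rerun a positive sample from last month, starting from RNA if this is qPCR, and replace the assay reagents if it fails. Check yesterday's raw values too, because contaminated medium can activate the controls and hide induction.
3. The medium or serum changed. Serum supplies LBP and soluble CD14, so go back to the previous lot and percentage if either differs.

Before using more tissue, treat low-passage RAW cells with vehicle, old LPS and fresh LPS at 10 and 100 ng/mL, plus 100 ng/mL Pam3CSK4 if you have it. Measure Tnf mRNA at 2 h or secreted TNF at 4 to 6 h. If fresh works and old doesn't, you have your answer. If only Pam3CSK4 works, replace the LPS stock. If nothing works but the assay is sound, thaw new cells into fresh medium.

For next time, keep single-use 1 mg/mL aliquots in low-binding tubes at −20°C.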